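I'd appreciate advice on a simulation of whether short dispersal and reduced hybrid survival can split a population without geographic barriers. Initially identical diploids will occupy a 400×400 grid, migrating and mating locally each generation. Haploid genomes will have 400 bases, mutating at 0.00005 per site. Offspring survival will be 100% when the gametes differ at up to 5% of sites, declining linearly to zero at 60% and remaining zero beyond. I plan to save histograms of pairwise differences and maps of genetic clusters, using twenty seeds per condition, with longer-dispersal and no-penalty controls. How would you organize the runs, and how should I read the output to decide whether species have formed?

Cross short and long dispersal with the penalty on and off, run twenty seeds for each combination, and count species as formed when distinct genetic clusters persist and can no longer produce viable offspring with each other, even where they meet. Your survival function is fine for this.

Start with pilots of roughly 50,000 generations, saving every few hundred and extending them if cluster numbers are still trending. Two separate lineages initially diverge by about 0.0001 per site per generation, so reaching 5% takes roughly 500 generations. Allowing for repeat mutations among four bases, reaching 60% takes roughly 12,000. Keep density, recombination and boundary rules the same throughout, and treat each seed as one replicate.

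In the histograms, look for a low peak of within-cluster differences separated by a lasting trough from a peak at or beyond 60%. On the maps, those groups should occupy coherent patches with sharp borders. Confirm isolation by calculating offspring survival for gametes drawn within clusters and from neighbouring clusters. Intermediate survival indicates partial isolation. Report the fraction of seeds that split, the time to splitting and how long the clusters last.

The controls matter because short dispersal alone produces patches and large differences between distant individuals. Without the penalty, these should blend where they meet, while long dispersal should suppress or delay splitting.

The corners at 5% and 60% could in principle imprint themselves on the clusters, but survival is continuous at both and changes by only about 0.45 percentage points per mismatch along the slope. Rounding them would barely alter any cross's survival. The thresholds will influence how much variation a cluster holds, as intended, while splitting depends on local divergence and the loss of hybrids across that broad slope.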